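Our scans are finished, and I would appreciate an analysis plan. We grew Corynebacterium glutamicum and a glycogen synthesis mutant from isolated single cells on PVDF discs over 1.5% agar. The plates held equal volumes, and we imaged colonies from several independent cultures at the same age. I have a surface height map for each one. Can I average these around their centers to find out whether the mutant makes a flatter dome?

A hasty verdict would reject good scans and send you off to rebuild your strains. That concern belongs to flagellated bacteria such as motile E. coli, which can move on filters over hard agar and form irregular colonies unless flagellin is removed. C. glutamicum has no flagella and is nonmotile, so proceed with the strains you have. Locate each center, make the routine check for roundness, and average height in concentric rings. Compare peak height, diameter and local slope between strains, treating independent cultures as your replicates.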